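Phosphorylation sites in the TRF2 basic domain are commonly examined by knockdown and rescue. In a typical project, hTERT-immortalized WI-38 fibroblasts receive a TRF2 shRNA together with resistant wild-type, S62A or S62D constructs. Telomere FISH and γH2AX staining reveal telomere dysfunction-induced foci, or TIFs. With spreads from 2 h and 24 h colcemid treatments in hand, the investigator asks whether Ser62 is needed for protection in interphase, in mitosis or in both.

Most investigators would first call the 2 h TIFs inherited and the later increase mitotic. This works when deprotection takes its usual four hours or so of arrest. However, a single change in TRF2 can apparently hasten it. The calculation then credits mitotic damage to interphase, potentially misplacing all of the 2 h excess. The essential remedy is to score interphase nuclei for each allele.

Begin with five lines: control, knockdown plus vector, wild-type rescue and the two mutant rescues. Sample each without treatment and after 2 h and 24 h of colcemid at 100 ng/mL. Score 45 interphase nuclei, 15 metaphases and 30 metaphases, respectively, and perform three biological replicates. Trust a negative interphase result only if knockdown increases nuclear TIFs and wild-type rescue brings them down.

Next, subtract the wild-type rescue mean from the mutant mean for each assay in each replicate. Nuclei and spreads reveal foci and resolve sister telomeres differently, so never subtract one from the other. Read the three excesses together.

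- If there is an interphase excess, some or all of the early metaphase foci may be inherited.
- If interphase is normal but 2 h is raised, mitotic deprotection is accelerated, and the 24 h minus 2 h difference misses its early portion.
- If only 24 h is raised, long arrest is still necessary and the conventional subtraction is reasonable.

Use the control line to define the normal arrest response, since excess wild-type TRF2 holds TIFs down even at 24 h. Then compare the substitutions. Opposite effects support regulation by phosphorylation, whereas matching defects may mean only that the site tolerates neither replacement.

Early onset has been inferred from fixed cells expressing ectopic protein, so establish the pattern in your own lines. Where a short late-G2 defect would alter the conclusion, score G2 nuclei separately and include arrests shorter than 2 h.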